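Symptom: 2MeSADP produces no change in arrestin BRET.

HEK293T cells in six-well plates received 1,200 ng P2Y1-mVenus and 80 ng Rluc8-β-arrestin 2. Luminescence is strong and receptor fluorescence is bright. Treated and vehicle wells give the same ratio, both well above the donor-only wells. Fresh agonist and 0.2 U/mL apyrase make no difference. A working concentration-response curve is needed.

**Likely cause:** The telling detail is the high vehicle ratio at a fifteenfold excess of receptor plasmid. P2Y1 activates spontaneously, and abundant receptor can recruit so much arrestin that agonist adds nothing. Apyrase cannot remove this activity, although its failure does not entirely exclude locally released nucleotides.

**Confirmation:** Apply the inverse agonist MRS2500 at 1–10 µM for 15 minutes. A clear fall in BRET supports the diagnosis.

**Remedy:** Cut receptor DNA over a thousandfold range. Leave arrestin at 80 ng and try 1,200, 400, 120, 40, 12, 4 and 1.2 ng receptor, replacing the missing DNA with empty vector. Test each transfection with vehicle, 10 µM 2MeSADP and MRS2500. Compute acceptor/donor emission and subtract the vehicle ratio from each ligand ratio. Expect the agonist increase to emerge as the inverse agonist decrease fades. Run your curve wherever that increase is largest and reproducible, which must be found for your own construct.

**Checks:** Donor output should remain level while the baseline declines. A weak baseline that is linear with acceptor expression suggests nonspecific transfer.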